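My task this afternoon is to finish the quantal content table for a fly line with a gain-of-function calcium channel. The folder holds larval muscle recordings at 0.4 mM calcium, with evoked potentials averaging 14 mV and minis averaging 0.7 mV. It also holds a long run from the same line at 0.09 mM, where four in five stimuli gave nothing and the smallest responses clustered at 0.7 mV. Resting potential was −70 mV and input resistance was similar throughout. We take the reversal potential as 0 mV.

Minis mislead when a hyperexcitable terminal makes them larger than one vesicle's response, which can persist even in tetrodotoxin or calcium-free saline. Here, though, the smallest evoked responses cluster at 0.7 mV when most stimuli fail, and the minis average exactly that. They are a sound measure of quantal size in this line, so I can use the ordinary ratio without further recordings. Dividing 14 by 0.7 gives 20. With the usual approximate correction for nonlinear summation, I get 20/(1 − 14/70), so I will enter about 25 vesicles per stimulus.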